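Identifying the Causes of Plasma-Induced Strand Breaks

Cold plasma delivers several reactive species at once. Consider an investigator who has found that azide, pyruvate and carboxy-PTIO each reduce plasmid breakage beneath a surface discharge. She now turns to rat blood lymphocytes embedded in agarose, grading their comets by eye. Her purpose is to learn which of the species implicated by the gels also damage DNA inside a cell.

Test every scavenger on unexposed cells before using it to explain an exposure. Reproduce the intended concentration, embedding, incubation time and temperature, and include solvent, buffer and positive controls.

Living cells can suffer reagent damage that purified DNA never reveals. Carboxy-PTIO protects plasmid well, yet can on its own bring lymphocyte comet damage to approximately 60%, a level that plasma does not alter. A comparison restricted to exposed slides would then suggest that nitric oxide is unimportant. Evidence for this effect is limited, and the compound appears innocuous or protective in some other cell types assessed by micronuclei or γH2AX. Readers should establish its behaviour in their own system.

Where the baseline rises beyond replicate variation, decrease the concentration or incubation time and verify that plasmid protection survives. Failing that, choose another reagent. Then plot raw damage against exposure time, beginning at zero. Protection appears as a normal starting value followed by a gentler slope than the vehicle's. A high, level line signals reagent damage, which baseline subtraction cannot repair, and leaves the species' role unresolved.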